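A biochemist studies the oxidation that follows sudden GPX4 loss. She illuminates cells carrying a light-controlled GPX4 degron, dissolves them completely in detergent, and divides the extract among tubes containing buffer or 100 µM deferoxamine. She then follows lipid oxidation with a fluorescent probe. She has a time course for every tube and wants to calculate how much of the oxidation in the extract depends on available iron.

Each background-corrected rate combines oxidation driven by chelatable iron with a remainder. Sufficient chelator removes the first term, provided it reaches that iron.

Access can fail in intact, light-triggered cells, where even hours of deferoxamine may protect only neighbors and permeable 2,2′-bipyridyl at 100 µM is the appropriate test. Here, detergent has removed the membrane barrier, so the usual subtraction applies:

Iron-dependent fraction ≈ (buffer rate − deferoxamine rate) / buffer rate.

Chelator findings vary across laboratories, so check that adding more deferoxamine lowers the rate no further.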